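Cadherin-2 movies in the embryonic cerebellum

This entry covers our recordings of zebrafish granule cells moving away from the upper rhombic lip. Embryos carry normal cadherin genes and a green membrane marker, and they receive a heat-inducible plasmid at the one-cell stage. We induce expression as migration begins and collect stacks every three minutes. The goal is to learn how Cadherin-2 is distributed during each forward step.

1. Delete EC2–EC4, sparing the signal peptide, prodomain, EC1 and EC5. Surplus intact cadherin can arrest these neurons.
2. **Replace the tail with mCherry**, leaving only the transmembrane segment and the charged residues beside it. A nonadhesive version with a tail resembles a dominant negative, which strands polarized cells at the lip, probably by sequestering catenins.
3. Verify co-immunoprecipitation and colocalization with full-length Cadherin-2 bearing a different tag. The reporter is informative only if it follows intact cadherin.
4. Check departure, chains, speed and direction in the reddest cells against nonexpressing neighbors and a dominant-negative control. Normal movement is expected, but rests on few recordings. Recheck with any constitutive promoter.
5. Identify surface clusters using the green channel, because Golgi and vesicles also glow red.
6. Report front, middle and rear thirds as fractions of whole-cell signal. Separate rest from elongation, because the front gains signal as cells extend.
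7. To test cluster movement, follow a patch of a photoconvertible version for 45–60 minutes, which covers about one step.
8. Treat the distributions as approximate. Exact native localization calls for tagging the endogenous gene.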